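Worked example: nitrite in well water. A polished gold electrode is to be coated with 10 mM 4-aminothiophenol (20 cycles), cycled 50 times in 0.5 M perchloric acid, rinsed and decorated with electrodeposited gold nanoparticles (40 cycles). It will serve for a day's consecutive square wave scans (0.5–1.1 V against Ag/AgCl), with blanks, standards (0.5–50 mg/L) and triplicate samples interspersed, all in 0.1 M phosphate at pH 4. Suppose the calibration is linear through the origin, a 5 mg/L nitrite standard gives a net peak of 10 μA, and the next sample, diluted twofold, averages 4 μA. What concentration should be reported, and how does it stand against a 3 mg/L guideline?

The aminothiophenol-derived film anchors gold nanoparticles, which provide a large active surface for oxidising nitrite to nitrate. At pH 4, most of the analyte is present as the nitrite ion, and the shared buffer keeps that fraction the same in standards and samples. The blank-corrected square wave peak is proportional to the concentration in the cell.

Using one electrode all day would matter if its sensitivity changed between a standard and the sample compared with it. Here the sample directly follows the standard, the nitrate product is soluble, and the interspersed standards track any gradual drift. The standard's response can therefore be applied directly.

Because the calibration passes through the origin, the sensitivity is 10 μA divided by 5 mg/L, or 2 μA per mg/L.

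The diluted sample gives 4 μA, so the solution in the cell contains 4 ÷ 2 = 2 mg/L, comfortably within the calibrated range.

Correcting for the twofold dilution gives 2 × 2 = 4 mg/L in the original water. For comparison, water exactly at the guideline would contain 1.5 mg/L after dilution and give only 3 μA.

The well water should be reported as containing 4 mg/L nitrite. This exceeds the 3 mg/L guideline by 1 mg/L, or about one third.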